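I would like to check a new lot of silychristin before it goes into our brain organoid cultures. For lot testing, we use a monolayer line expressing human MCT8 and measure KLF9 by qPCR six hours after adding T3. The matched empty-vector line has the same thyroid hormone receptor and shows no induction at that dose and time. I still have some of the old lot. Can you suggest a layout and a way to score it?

Transcript direction becomes unreliable when brain organoids receive inhibitor and T3 for weeks. There, other transporters may sustain signalling, and silychristin can raise responsive genes above T3 alone. Your test is a six-hour monolayer response, and the empty-vector line shows that it depends on MCT8. Reduced KLF9 induction is therefore the right readout, and you can score it in the ordinary way.

1. Seed the cells at equal density, and keep your established medium, T3 dose and timing. Use one batch of medium, because binding proteins affect how much hormone is free.

2. Include vehicle, T3 alone, and T3 with a dilution series of each lot. Add the highest inhibitor concentration without T3 to reveal effects on baseline expression. Keep solvent equal throughout, and carry the empty-vector cells along with and without T3.

3. Preincubate both lots for the same time, add T3, and harvest at six hours. Check viability in parallel wells.

4. Run qPCR for KLF9 and two stable reference genes, with no-template and no-reverse-transcriptase controls. Convert the normalised values to fold changes over vehicle.

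5. Confirm that T3 alone gives its usual induction and that the old lot suppresses it. If either control fails, repeat the run before judging the new material.

6. Calculate inhibition = 1 − (fold change with inhibitor and T3 − 1) / (fold change with T3 alone − 1). Fit a concentration-response curve for each lot.

7. Repeat on three separate days, and compare the half-maximal concentrations and maximum inhibition against limits chosen beforehand from your normal assay variation.

Accept the new lot if it lowers induction as the old one does while leaving viability and baseline expression intact. If it appears weaker, prepare a fresh stock, check that it has fully dissolved, and retest before contacting the supplier.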